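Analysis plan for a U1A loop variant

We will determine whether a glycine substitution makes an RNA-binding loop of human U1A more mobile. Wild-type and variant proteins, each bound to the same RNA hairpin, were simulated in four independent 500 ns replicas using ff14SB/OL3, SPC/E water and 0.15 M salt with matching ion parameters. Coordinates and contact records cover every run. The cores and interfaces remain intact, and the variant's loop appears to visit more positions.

Added loop motion raises concern about solvent-driven damage when ff19SB/OL3 is combined with polarizable O3P, which can disorder bound proteins. OPC raises a separate concern about interfaces and elaborate RNA folds on microsecond timescales. Both of our systems use ff14SB/OL3 in SPC/E, so neither circumstance applies, and we will carry out a standard flexibility comparison on the existing trajectories.

We will discard equilibration and superimpose frames on the backbone of the protein core. For every replica, we will calculate each alpha carbon's root mean square fluctuation about its average position. The primary outcome will be the mean of these values across the loop.

We will report the variant minus wild-type difference with a 95% Welch confidence interval, treating replicas as the independent observations because neighboring frames are correlated. Backbone dihedral distributions and hydrogen bond occupancies, defined identically for both proteins, will describe the nature of any change.

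An increase that exceeds replica variability will be interpreted as a predicted effect of the substitution on this timescale.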